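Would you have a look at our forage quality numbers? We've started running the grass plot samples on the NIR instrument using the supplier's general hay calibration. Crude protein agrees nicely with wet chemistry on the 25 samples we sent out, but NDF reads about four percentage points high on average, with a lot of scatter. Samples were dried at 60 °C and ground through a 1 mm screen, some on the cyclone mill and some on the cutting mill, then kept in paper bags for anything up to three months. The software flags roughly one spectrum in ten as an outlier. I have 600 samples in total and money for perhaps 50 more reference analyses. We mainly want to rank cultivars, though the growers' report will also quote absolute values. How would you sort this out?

I'd spend the 50 analyses on adapting the calibration to your own samples, after sorting out the grinding. A general hay calibration can easily be biased on plot grass, but the scatter probably also reflects the two mills, since particle size affects the spectrum and NDF is usually more sensitive than protein. Subtracting four points would leave that scatter in your rankings.

First, plot the NDF errors for your 25 samples against mill, storage time and harvest, and see where the outlier flags fall. Separation by mill points to grinding, while a storage trend suggests moisture picked up in the paper bags. Also ask whether the lab and supplier use the same NDF method, including amylase, sulfite, ash correction and dry matter basis, because a mismatch could explain much of the offset.

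Unless the mills clearly agree, pass the cutting mill samples through the cyclone mill at 1 mm. Redry everything overnight at 55 to 60 °C, cool in sealed containers and rescan in random order, including the original 25. Try this on about 30 samples first, and scan a check sample daily.

Then send about 35 samples covering the spectral range, harvests and cultivars, including some that are still flagged, to the same lab. Use the remaining 15 as a randomly chosen, independent validation set. Ask the supplier to add your 60 calibration samples to their database and refit. Failing that, try a local PLS model with scatter correction and a first derivative, or just a bias correction if the scatter has gone. A prediction error of about 2 NDF points, with bias under one, would be respectable.

Rank cultivars on replicate means within each harvest, and quote corrected values with their validation error in the growers' report. If validation is still poor, report NDF only relative to a standard cultivar and treat close rankings as ties. Protein can stay on the existing calibration, provided it still agrees after rescanning.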